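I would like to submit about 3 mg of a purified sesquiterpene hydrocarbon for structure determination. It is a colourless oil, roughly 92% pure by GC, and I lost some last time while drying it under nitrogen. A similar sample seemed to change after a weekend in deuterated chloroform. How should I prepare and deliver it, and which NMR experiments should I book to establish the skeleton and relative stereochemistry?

Submit it in deuterated benzene, since traces of acid in chloroform probably rearranged your earlier sample. Three milligrams at 92% is normally enough, provided no single impurity dominates, so I wouldn't risk another purification.

Concentrate it from pentane in an ice-cooled vial, stopping just as the solvent disappears, and avoid high vacuum or prolonged nitrogen. A little residual pentane is better than lost sample. Use about 0.55 mL in a 5 mm tube, or 0.18 mL in a 3 mm tube if the facility prefers. Cap it tightly, keep a trace back for GC-MS, and deliver it on the day with the mass spectrum and a note that it is volatile and acid-sensitive.

Book an overnight slot at 500 MHz or above, ideally with a cryoprobe. Ask for proton, carbon, COSY, edited HSQC and HMBC spectra for the skeleton. For relative stereochemistry, use NOESY with a mixing time of about 0.5 to 0.8 seconds, together with coupling constants. Selective 1D NOESY or TOCSY can resolve overlaps, and repeating the proton spectrum at the end will reveal any decomposition.

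Broad or doubled signals may mean ring conformers, so try variable temperature before repurifying. Check the mass spectrum and retention index against known compounds beforehand, since a match could save you most of the assignment.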